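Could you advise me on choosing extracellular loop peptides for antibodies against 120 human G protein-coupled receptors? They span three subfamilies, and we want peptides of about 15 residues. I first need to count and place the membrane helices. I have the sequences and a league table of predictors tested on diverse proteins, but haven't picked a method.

Your table describes a broad mixture, while your targets are all relatives. Figures carried between classes retain their source's habits: CT software built around iodine overcorrects calcium by treating it as iodine. Here, one weakness probably recurs across similar receptors, so the table may overstate accuracy. Miss one helix and you could order an intracellular peptide.

General scores say little within a family, even for profile-based tools and famous folds. Labs get conflicting results, with HMMTOP either beating or trailing TMHMM, so try several on your best-characterized receptors in each subfamily, after removing signal peptides. Start from curated annotations or a consensus constrained by experimental topology. Since seven helices doesn't guarantee correct boundaries, check your chosen loops against homologous structures before ordering.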